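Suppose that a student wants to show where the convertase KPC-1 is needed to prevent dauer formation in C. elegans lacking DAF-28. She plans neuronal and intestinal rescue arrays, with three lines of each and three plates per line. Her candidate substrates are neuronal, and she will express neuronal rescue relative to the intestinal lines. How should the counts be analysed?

Her calculation assumes that a secretory enzyme does nothing when made away from its substrates. But proteins on that route can be released, and may act on material from other cells.

Intestinal KPC-1 can rescue this phenotype about as well as neuronal KPC-1, possibly for that reason. Taking it as zero could make strong neuronal rescue disappear. Findings vary among laboratories, and some convertase phenotypes are rescued only from specific neurons, so she must measure the intestinal effect.

She should treat both tissues as experimental, add muscle to test distant action, and use non-transgenic siblings as negative controls. For each line, fractional rescue is (M − T)/(M − B), where M, T and B are dauer frequencies in the double mutant, the transgenic animals and the daf-28 background. Ranking tissues requires comparable expression, and naming the one normally needed requires tissue-specific removal with single-copy rescue.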